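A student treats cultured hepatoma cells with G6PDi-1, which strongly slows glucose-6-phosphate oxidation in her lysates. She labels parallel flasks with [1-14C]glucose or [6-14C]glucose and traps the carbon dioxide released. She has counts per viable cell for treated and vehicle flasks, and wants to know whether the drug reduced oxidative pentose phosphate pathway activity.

**When can this inhibitor mislead?** With [18F]FDG, oxidised tracer products can rise even though glucose-6-phosphate oxidation is inhibited. Findings vary between laboratories, so FDG users should check with fluorinated substrate and knockdowns.

**Does that concern apply here?** No. Her tracers are chemically ordinary glucose, so the cells and lysates oxidise the same substrate.

**How should she proceed?** She should subtract carbon-6 release from carbon-1 release, at matched specific activity, and compare treated flasks with vehicle. A smaller difference supports reduced oxidative pathway activity, as usual.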